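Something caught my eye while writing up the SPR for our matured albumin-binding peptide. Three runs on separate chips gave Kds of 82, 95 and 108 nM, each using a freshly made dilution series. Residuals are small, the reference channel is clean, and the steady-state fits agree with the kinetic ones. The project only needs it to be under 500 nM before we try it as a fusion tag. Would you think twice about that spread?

No, that's good agreement for independent SPR runs. Small differences in dilutions and chip surfaces easily produce that spread, and even your weakest value clears the 500 nM requirement more than fourfold.

Report it as 95 ± 13 nM (mean ± SD, n = 3) and go ahead with the fusion. Once you've made it, measure binding again, including to albumin from any species you plan to dose, since both the fusion partner and the species can shift the affinity.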